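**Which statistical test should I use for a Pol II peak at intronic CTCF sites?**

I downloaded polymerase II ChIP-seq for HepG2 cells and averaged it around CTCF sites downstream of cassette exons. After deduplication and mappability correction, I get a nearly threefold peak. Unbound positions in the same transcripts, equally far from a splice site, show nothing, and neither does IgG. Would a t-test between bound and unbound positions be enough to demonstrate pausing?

**Best answer:** No, because that difference could be highly significant without any extra polymerase. Input DNA can show an equally tall peak at these sites, probably because accessible chromatin is sheared and recovered more readily. Your unbound positions need not share that property, your corrections don't remove it, and IgG can be too sparse to reveal it.

Go back and download input from the same cells and protocol, at similar depth. Process it like the ChIP and plot it over both groups. For each bin, calculate R = (bound ChIP/bound input)/(unbound ChIP/unbound input), and put those four raw counts into Fisher's exact test. Calibrate your cutoff by shuffling group labels, keeping each site's ChIP and input together. Transcription start sites should remain enriched after division.

An R around one means nothing is detectable beyond input. A larger R needs checking, since input may dip, and active promoters or strongly expressed genes can precipitate nonspecifically. Examine the denominator, then look for a sense-strand peak at the same position in nascent transcription data.

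If no suitable input exists, call your peak read accumulation of undetermined origin.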